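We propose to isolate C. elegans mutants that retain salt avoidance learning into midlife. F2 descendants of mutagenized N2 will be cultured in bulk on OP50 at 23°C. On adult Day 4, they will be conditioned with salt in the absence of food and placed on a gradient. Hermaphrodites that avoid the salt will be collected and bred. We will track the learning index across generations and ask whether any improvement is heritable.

**Recovery of selected animals.** Enrichment depends on obtaining offspring from mothers whose sperm is nearly spent. The conventional answer is to provide males and withhold FUdR, which prevents hatching. However, temporary FUdR exposure followed by Day 4 mating yields more progeny than that approach does, so we will evaluate it first.

**Preliminary comparison.** Synchronized animals of our parental strain will be divided into two groups. One will spend hours 48 through 72 after egg preparation on 25 µM FUdR before being washed onto seeded, drug-free plates. Controls will receive the same transfers. Both will be conditioned alike and otherwise have plentiful food. On Day 4, six days after egg preparation, each hermaphrodite will be placed on its own plate with Day 1 wild-type males. We will count viable offspring and note their growth and appearance, because it is uncertain whether treating mothers affects their young.

**Screen.** If adopted, the same exposure will be applied to the mutagenized F2. Gradient plates will contain no sodium azide. Animals selected on Day 4 will be pooled and mated with Day 1 wild-type males, and their F2 will undergo exposure, selection and mating in turn. After a few rounds, single animals will be used to establish lines.

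**Evidence of success.** We will look for a learning index that strengthens across rounds and persists when individual lines are retested. Such a design is capable of recovering a mutant with better preserved chemotaxis, but a lone isolate is too little to predict our hit rate or rank it above alternatives.

**Why would a drug that prevents hatching increase later fertility?** The reason is not known. The increase itself occurs in N2 at this age, temperature and diet, and our choice requires only the offspring counts.

**Decision rule.** We will screen without FUdR if controls provide enough offspring or match the treated group. If more are required and treatment clearly improves recovery, every round will include it.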